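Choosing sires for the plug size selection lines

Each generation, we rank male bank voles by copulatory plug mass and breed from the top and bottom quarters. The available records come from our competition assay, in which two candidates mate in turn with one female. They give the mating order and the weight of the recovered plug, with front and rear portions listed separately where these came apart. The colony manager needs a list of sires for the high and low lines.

Most people would first credit the front portion to the earlier male and the rear to the later. However, the front can contain both males' material, so later males could wrongly enter the low line.

1. Record portion weights, positions and totals, but leave both candidates' masses missing, because weighing cannot separate their contributions.
2. Exclude and count these cases, because the sparse evidence supports no correction factor. Only labelling can confirm origin.
3. Rest candidates for at least a week, then rank them on plugs from single matings, where ownership is certain.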